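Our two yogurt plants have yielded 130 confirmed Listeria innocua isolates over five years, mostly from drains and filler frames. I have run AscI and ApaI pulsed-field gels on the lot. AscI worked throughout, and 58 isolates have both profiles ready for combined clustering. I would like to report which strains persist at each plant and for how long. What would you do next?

Bring the other 72 isolates back and cluster all 130 by AscI. In L. innocua, ApaI failure can follow a whole clone, so your 58 may exclude the longest-standing residents. Rerun the failures once using new plugs and an ApaI-positive control. Where the control digests and the plug yields an AscI pattern but still no ApaI pattern, stop and name the pulsotype by its AscI pattern plus "ApaI non-typeable". Then work out each type's date span within each plant, and label the spans supported by AscI alone.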